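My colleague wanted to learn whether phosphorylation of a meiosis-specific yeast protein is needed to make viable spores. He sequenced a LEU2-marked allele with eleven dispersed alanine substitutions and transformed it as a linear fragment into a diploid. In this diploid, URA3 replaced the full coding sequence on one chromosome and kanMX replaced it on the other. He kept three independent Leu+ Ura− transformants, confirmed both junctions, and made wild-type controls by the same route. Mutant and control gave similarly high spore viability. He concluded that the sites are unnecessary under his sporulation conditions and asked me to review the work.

The conclusion is sound. Normal behavior from a multisite allele integrated into a diploid does deserve a moment's thought, because a heterozygous deletion strain still has a wild-type gene on its other chromosome. Recombination or repair from that gene can remove substitutions while leaving the marker exchange and junctions looking perfect. A healthy strain may then be only a partial mutant, and the allele has to be read in full from the final strain.

Here, however, both chromosomes lacked the complete coding sequence before transformation. The incoming fragment was the only source of those eleven codons, so there was no wild-type template to overwrite them, either at integration or during meiosis. The usual evidence of construction is adequate, and I see no reason to hold up the result or rebuild the allele on a plasmid.

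I went through his procedure in order.

1. He sequenced the construct, which establishes what entered the cells.
2. He selected for LEU2 and screened for loss of URA3, which identifies the deletion that was replaced.
3. He confirmed both junctions by PCR, which places the allele at its own locus.
4. He built the control in the same recipient, so both strains have one copy of the gene and the same markers.
5. He used three independent transformants, which guards against a stray mutation in any one clone.
6. He sporulated and dissected the strains, and compared their spore viability.

For the write-up, he should calculate viability as germinated spores divided by dissected spores for each transformant. He should then give the difference from the control with a confidence interval, so readers can see how small a defect he could have detected.

His wording should remain limited to these eleven sites and these conditions. Unmapped sites may still be phosphorylated, and spore viability would not reveal a modest delay in meiosis. With that scope, the result is ready to report.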